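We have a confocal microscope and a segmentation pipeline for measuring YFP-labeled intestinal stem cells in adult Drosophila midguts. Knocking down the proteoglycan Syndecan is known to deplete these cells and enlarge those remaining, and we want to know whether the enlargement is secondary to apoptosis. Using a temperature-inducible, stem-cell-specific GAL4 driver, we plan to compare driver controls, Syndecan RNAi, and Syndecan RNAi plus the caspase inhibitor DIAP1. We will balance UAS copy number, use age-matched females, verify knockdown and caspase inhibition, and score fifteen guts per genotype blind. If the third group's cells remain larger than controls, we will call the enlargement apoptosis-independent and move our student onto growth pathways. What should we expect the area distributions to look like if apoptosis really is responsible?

If apoptosis drives the enlargement, perhaps because survivors grow to compensate for lost neighbors, blocking it should restore cell numbers and pull areas back toward control values. But that assumes DIAP1 leaves size alone. Does it?

DIAP1 inhibits Dronc and the effector caspases, which have additional roles in the midgut, including restraining progenitor differentiation and removing surplus enteroblasts. Enteroblasts grow and endoreplicate on their way to becoming enterocytes. Even with a stem-cell-specific driver, daughters inherit some GAL4, DIAP1 and stable YFP. Large daughters could therefore accumulate and be segmented as stem cells. The third group could then remain larger than driver controls even if the Syndecan effect had been completely rescued. Verifying caspase inhibition would not expose this, because the inhibition itself would be the cause.

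Could the extra transgene dilute GAL4 and mimic rescue by weakening the RNAi? Balanced UAS copy number and verified knockdown cover that. The induction temperature also speeds gut turnover, but all genotypes experience it, so it should not create a difference between them.

Might rescued cells crowd together and be merged by the segmentation? That is possible, although merged objects should be recognizable during blind scoring, and it worries me less than a real size change. None of the three genotypes shows what DIAP1 does when Syndecan is intact.

If apoptosis is responsible, I expect Syndecan RNAi alone to shift areas upward, and the combined genotype to fall back to the distribution produced by DIAP1 alone, which may itself have a higher median or longer right tail than driver controls. I cannot be sure that DIAP1 enlarges these cells, but the risk is credible enough to make the proposed decision rule unsafe. Add a UAS-balanced, DIAP1-only group and compare the knockdown's effect with and without DIAP1, treating each gut as one replicate. Move the student to growth pathways only if substantial enlargement persists against that fourth group.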